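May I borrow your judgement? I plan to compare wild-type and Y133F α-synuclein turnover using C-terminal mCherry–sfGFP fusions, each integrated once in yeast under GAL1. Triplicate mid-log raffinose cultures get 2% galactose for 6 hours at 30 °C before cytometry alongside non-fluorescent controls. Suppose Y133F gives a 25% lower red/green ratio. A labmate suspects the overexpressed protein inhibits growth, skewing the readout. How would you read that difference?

Let me start with the timer. sfGFP matures within minutes and mCherry much more slowly, so a lower red/green ratio means a younger pool of protein. With identical tags and induction times, that points to faster removal.

Could growth do the same? Slower growth means less dilution by new protein, hence an older, redder pool. For your labmate's explanation to work, wild type would have to slow growth substantially more than Y133F does. But marked α-synuclein toxicity in yeast generally takes two or more integrated copies or a high-copy plasmid. A single GAL1 copy is well tolerated, and six hours is only about two or three doublings, so there is little room for a growth difference large enough to shift the ratio by a quarter.

Assuming the triplicates agree after subtracting autofluorescence, I would take the result at face value. The ratio does not convert directly into a 25% shorter half-life, but it does indicate that the Y133F fusion turns over faster than wild type.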